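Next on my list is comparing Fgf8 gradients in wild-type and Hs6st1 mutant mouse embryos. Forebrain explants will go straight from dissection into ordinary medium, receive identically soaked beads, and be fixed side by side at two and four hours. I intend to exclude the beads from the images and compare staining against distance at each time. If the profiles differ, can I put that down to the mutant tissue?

Each profile reflects both a finite source and the tissue it feeds, so I need comparable sources. They stop being comparable after heparanase strips heparan sulphate from forebrain, when bead signal roughly halves within four hours.

My explants get no enzyme. Hs6st1 mutants keep their heparan sulphate, and neither they nor wild types detectably deplete beads through four hours, which covers both my fixations. I'll exclude the beads as intended, compare genotypes at matched times, and read a difference as a tissue effect at that particular time.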